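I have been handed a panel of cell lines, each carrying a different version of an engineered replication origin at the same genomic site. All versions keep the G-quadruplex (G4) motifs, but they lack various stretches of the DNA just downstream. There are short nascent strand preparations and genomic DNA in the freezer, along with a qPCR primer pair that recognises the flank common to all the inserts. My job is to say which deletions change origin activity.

These data come from purifying short, newly made DNA strands and counting those that span an amplicon. Their abundance forms a peak around the initiation site, so each reading reflects both origin strength and where I sample the peak. I am tempted to think that kilobase-long strands make the top flat, but moving less than 200 bp can change the signal about twofold. Each deletion pulls the common amplicon towards the motifs, which could make a shortened origin look stronger. I need to hold the distance constant, even if that means different primers.

1. I will set zero at the 3′ end of the last required G4 and count downstream along the G-rich strand.
2. I will choose one distance, D, to the amplicon midpoint that allows an insert-specific product in every construct. About 330 bp is workable, though it is not a known optimum.
3. For a construct with L bp between the G4 and the shared flank, I will centre the amplicon D − L bp into the flank, matching distances within about 20 bp.
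4. I will calibrate each pair on genomic DNA from the corresponding line, express enrichment relative to a strong endogenous origin in the same preparation, account for copy number, and measure background about 5 kb away.
5. I will run every pair on every construct containing its target, in at least two independent clones, and plot enrichment against distance.

Overlapping profiles will suggest equal strength, while a consistent gap at several matched distances will support a real change. If a profile shifts or broadens, initiation may have left the motifs, and I cannot rank that origin from one amplicon. Replication timing offers an imperfect check, since promoter changes can alter it separately.

The twofold figure rests on little evidence, so I will use my own profiles to judge the effect and apply no correction factor.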